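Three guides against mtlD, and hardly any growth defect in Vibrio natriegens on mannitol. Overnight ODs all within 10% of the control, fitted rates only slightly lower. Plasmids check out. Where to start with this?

My best bet is that repression is partial and leaves enough MtlD to support growth. Overnight OD can also hide a real defect, because V. natriegens grows so fast that slower cultures catch up. I'd consider these causes in order:

1. Knockdown is too weak or badly timed. If dCas9 is inducible, induce for at least five doublings beforehand, titrate the inducer, and keep it present throughout. Also try inducing in early exponential growth on mannitol, with more than three doublings left to dilute existing MtlD. This can slow growth more than inducing at inoculation, possibly because induction during lag favours weakly repressed cells, though it may not hold in Vibrio.
2. The guides are poorly placed. Confirm that they pair with the nontemplate strand early in the gene and have valid PAMs in your strain, and redesign any that don't.
3. Other carbon is supporting growth. Wash in salt-containing minimal medium, start near OD 0.005, and include a culture without mannitol.
4. The assay is compressing the difference. Oxygen limitation can cap the control's rate, so shake hard and read every five minutes. A single fit can hide a delayed slowdown, so fit ln(OD) in short sliding windows and compare with the control at similar density.

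The quickest way to separate these is one washed run on mannitol and glucose, induced beforehand, at inoculation or in early exponential growth, alongside a guide against an essential gene, with samples taken for mtlD RT-qPCR. If the essential guide does nothing, troubleshoot dCas9 expression. If it works but mtlD RNA stays high, raise dCas9 expression or change guides. If RNA falls tenfold or more and growth persists, delete mtlD to distinguish spare enzyme capacity from a second route, or target the mannitol transporter if you just need a growth phenotype.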